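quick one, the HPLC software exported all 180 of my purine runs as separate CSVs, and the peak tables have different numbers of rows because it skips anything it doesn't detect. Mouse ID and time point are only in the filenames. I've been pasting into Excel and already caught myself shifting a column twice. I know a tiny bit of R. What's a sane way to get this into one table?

Stack the files in R with one row per peak, then let R line up the columns by compound name. Put the CSVs in one folder and run install.packages("tidyverse") once. Assuming filenames like M12_30min.csv and columns called Name and Area, use this:

```r
library(tidyverse)
files <- list.files("runs", pattern = "\\.csv$", full.names = TRUE)

peaks <- read_csv(files, id = "file",
                  col_types = cols(.default = "c")) |>
  filter(!is.na(Name)) |>
  transmute(file, Name, Area = parse_double(Area))

wide <- pivot_wider(peaks, names_from = Name, values_from = Area)

result <- tibble(file = files) |>
  left_join(wide, by = "file") |>
  mutate(file = basename(file)) |>
  extract(file, c("mouse", "minutes"), "^(.+)_(\\d+)min",
          remove = FALSE, convert = TRUE)

write_csv(result, "combined.csv")
```

Adjust the folder, column names and filename pattern to match yours, and add skip to read_csv if there are instrument details above the header. If the peaks aren't named, assign names first with case_when, using retention time windows from your standards.

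Skipped peaks become NA. Keep them that way for now, since undetected doesn't necessarily mean zero. A warning about list columns means a compound appears twice in one run, which count(peaks, file, Name, sort = TRUE) will locate. Finally, check that you have 180 rows with mouse and time filled in, and compare three against the originals.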